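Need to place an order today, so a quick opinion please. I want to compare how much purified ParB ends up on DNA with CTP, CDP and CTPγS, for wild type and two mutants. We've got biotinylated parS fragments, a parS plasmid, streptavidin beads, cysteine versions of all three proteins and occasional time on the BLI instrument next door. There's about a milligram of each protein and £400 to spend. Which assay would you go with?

I'd use BLI, which gives you loading and release rates with little protein. The DNA needs biotin at both ends, because ParB slides off free ends.

- Order CTPγS, plus two biotinylated primers if needed to make a roughly 180 bp parS fragment and a scrambled control. Ask to buy a few streptavidin sensors from next door, as a full tray could swallow your budget.
- Start with 1 µM ParB and 1 mM nucleotide in magnesium buffer, including a no-nucleotide control. Allow longer for CTPγS, which can load slowly.

If you can't get instrument time, use the same DNA on your beads, wash quickly and quantify ParB on a gel. Cysteine cross-linking is a useful follow-up for the mutants, but it measures clamp closure, which can also happen off DNA.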